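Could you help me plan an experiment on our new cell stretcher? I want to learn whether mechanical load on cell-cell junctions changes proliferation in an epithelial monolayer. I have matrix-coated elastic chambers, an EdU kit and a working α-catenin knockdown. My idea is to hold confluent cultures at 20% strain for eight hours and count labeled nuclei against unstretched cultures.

Build in focal adhesion kinase (FAK) inhibition from the start. Stretch can activate this growth promoter even where focal adhesions look absent, concealing junctional inhibition. Pair stretched and static chambers under vehicle, inhibitor, inhibitor plus control knockdown, and inhibitor plus α-catenin knockdown. Try 10 µM PF-573228 from two hours before stretch until fixation. A stretched-to-static EdU ratio that falls below one with inhibitor, then recovers with added α-catenin knockdown, supports a junctional brake. Reports are mixed, so check the direction in your cells, and verify that stretch raises FAK phosphorylation and the drug prevents it.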